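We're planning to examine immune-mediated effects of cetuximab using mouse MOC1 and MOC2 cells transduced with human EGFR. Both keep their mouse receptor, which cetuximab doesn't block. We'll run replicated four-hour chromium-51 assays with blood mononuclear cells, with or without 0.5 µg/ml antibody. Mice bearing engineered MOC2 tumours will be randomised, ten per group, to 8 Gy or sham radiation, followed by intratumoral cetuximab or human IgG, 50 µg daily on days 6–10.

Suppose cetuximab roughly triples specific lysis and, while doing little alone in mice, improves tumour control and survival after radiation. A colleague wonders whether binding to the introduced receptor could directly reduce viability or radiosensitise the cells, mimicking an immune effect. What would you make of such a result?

I start with what separates cetuximab from control IgG: it coats the cells with Fc, but it also occupies human EGFR. Any consequence of blocking that receptor wouldn't cancel against the IgG group, and EGFR signalling can support survival and DNA repair, so your colleague's mechanism is reasonable in principle.

For it to explain the chromium result, though, 0.5 µg/ml antibody would have to rupture cells within four hours, adding about twice the lysis that the mononuclear cells cause alone. EGFR blockade generally slows growth over days. I'd expect targets with antibody but no effectors to sit at spontaneous release.

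Radiosensitisation deserves more thought, because it too could give little effect alone and a benefit after 8 Gy. But the cells would need to depend on the introduced receptor for recovery, when they grew without it and retain mouse EGFR that cetuximab leaves working. The antibody also follows radiation, while most DNA break repair finishes within hours. I therefore see little room for a direct effect large enough to extend survival.

I'd read the result as antibody-dependent cellular cytotoxicity in vitro and, most likely, an immune-mediated benefit of cetuximab in irradiated tumours. A viability and clonogenic assay with and without cetuximab and radiation, in the absence of immune cells, would answer your colleague directly, and I'd expect the antibody to make little difference. Identifying the responsible effector population in the mice would take a depletion experiment.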